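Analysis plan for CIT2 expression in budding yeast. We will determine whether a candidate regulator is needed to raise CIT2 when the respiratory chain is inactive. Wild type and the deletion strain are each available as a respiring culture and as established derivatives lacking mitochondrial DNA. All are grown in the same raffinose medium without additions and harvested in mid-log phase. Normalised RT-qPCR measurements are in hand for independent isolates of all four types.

We will interpret the comparison directly. A retained response can hide a relay when an added inhibitor also activates the promoter by a separate chemical route. Such experiments need unrelated inhibitors and a strain lacking the drug's target. In this design, respiration is removed genetically and the cultures receive no inhibitor, so that source of masking is absent.

Expression will be converted to a single linear scale. For each nuclear genotype, we will subtract the mean of the respiring cultures from the mean of those lacking mitochondrial DNA. The retained response will be the deletion strain's difference divided by the wild-type difference. We will first confirm that the wild-type difference is clearly above zero, and we will report a confidence interval using independent isolates as replicates. All four means will be shown so that baseline shifts are visible.

A ratio near zero will indicate that the response requires the regulator. A ratio near one will indicate that it is dispensable, and intermediate values will indicate a partial contribution. Conclusions will apply to mitochondrial DNA loss in this medium.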